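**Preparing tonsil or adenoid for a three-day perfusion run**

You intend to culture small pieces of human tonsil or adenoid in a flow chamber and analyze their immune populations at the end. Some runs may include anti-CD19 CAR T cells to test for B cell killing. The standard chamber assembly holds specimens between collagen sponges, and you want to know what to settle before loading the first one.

Embed the pieces in 0.5% agarose and omit the sponges. Between sponges, these tissues leak immune cells into the circuit and their viability declines. Agarose lessens both losses.

**At loading.** Cast four 3 mm cubes in 300 µL of agarose at 40 °C for each chamber. When the gel is firm, perfuse with 10 mL of medium, pushing and pulling 3 mL at 1 mL/min with five-second stops.

**If you are adding CAR T cells.** Keep the gel on. Use medium with IL-2 and IL-7, introduce one million CFSE-labeled cells per chamber after 24 hours, and harvest two days later. In embedded tonsil, this is long enough for them to enter and lower live B cell numbers.

**If few labeled cells appear in the tissue.** A few percent or less is normal and is no reason to strip off the agarose. Verify their location in sections.

**If you are unsure whether killing occurred.** Entry alone does not answer that. Compare live B cells against matched, embedded pieces given untransduced T cells.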